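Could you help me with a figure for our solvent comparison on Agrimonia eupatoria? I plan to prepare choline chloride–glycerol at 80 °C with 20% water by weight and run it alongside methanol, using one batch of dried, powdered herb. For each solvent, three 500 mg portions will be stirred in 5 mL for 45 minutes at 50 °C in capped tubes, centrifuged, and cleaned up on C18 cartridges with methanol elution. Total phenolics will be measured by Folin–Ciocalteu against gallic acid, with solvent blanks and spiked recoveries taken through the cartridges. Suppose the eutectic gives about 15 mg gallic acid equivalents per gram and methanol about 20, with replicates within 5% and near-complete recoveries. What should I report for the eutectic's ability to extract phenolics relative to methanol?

The comparison rests on a ratio of 15 to 20 mg gallic acid equivalents per gram, or 0.75. That gap is well outside the 5% replicate spread, so the question is whether the procedure could have created it.

Viscosity deserves consideration, because a thick solvent can leave phenolics inside the particles when extraction stops. Neat choline chloride–glycerol, at the usual 1:2 ratio, has a viscosity of a few hundred mPa·s at room temperature. However, 20% water by weight is more than half the mixture on a molar basis, and together with heating to 50 °C it should lower this to roughly 10–20 mPa·s. That is much thicker than methanol, but it stirs easily and wets a powder well. To explain the whole gap, extraction would have to remain a quarter short of completion after 45 minutes. Some lag is possible, but one that large is less likely with a warm, stirred powder. Any remaining lag is also part of how the solvent performs under these conditions, and would matter only for a claim about equilibrium capacity.

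The other concern is unequal measurement. Choline chloride can interfere with the Folin–Ciocalteu reagent, and polar phenolics can pass through C18, particularly when loaded in undiluted methanol. Explaining the gap would require about 25% more loss from the eutectic extract, or a comparable assay bias. The clean-up, processed blanks and near-complete recoveries in both solvents make either unlikely.

The figure to report is therefore that choline chloride–glycerol with 20% water extracted about 75% as much total phenolics as methanol, approximately 15 versus 20 mg gallic acid equivalents per gram of dried herb. It should be accompanied by the component molar ratio and the conditions of 50 °C, 45 minutes and 1:10 solid to liquid, with no correction for viscosity.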